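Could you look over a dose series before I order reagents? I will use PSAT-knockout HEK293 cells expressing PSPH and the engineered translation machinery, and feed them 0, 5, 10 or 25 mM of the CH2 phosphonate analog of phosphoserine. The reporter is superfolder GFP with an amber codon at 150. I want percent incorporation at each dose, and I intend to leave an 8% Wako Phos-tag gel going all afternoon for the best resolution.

You shouldn't need the afternoon. The phosphonate's higher second pKa suggests a weakly held band squeezed between serine and phosphoserine, but this GFP actually travels far more slowly than either. It is well separated while they still share one position. Extra time may spread the analog band, although that effect is less certain.

Load your four samples beside serine, phosphoserine and analog versions of the reporter made in E. coli. Begin with 25 mA for 100–120 minutes, and let those standards set the final timing. You want the analog standing clear, with the other two still merged.

For each dose, measure the high band level with the analog standard and divide its intensity by the sum of the high and low bands. Expect the fraction to climb with dose to about half at 25 mM. The remaining low band from these cells has glutamine at the amber codon, despite running with serine and phosphoserine.

Verify the upper band's residue by tandem mass spectrometry, and plot the short-run fractions against dose.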